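How much can the end of an experiment tell us about its middle? Insect larvae reared in bulk live in feed that heats itself, probably through microbial activity and their own growth. Two diets can differ greatly in temperature midway yet match at harvest, so nutrition gets blamed for what may be overheating.

Small clots injected into the artery supplying a rat's brain also leave a misleading final picture. They block vessels, then can disappear within a day by an undetermined route, as though never delivered. In each case the system keeps changing after the event of interest, and wipes out its traces.

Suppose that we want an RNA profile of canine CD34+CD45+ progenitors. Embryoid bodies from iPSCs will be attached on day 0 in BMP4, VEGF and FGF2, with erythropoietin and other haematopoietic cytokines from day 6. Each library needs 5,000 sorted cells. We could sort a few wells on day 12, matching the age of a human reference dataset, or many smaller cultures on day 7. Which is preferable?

The choice concerns a passing stage in a continuing process. Such a stage need not grow with the system around it, and may be over when that system looks most productive. Here the progenitors take the place of the heat or the clots, and the day 12 sort is the final inspection. It would probably leave the gate nearly empty, and widening the gate would profile more differentiated cells under the wrong name.

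Choose day 7. In this dog protocol, double-positive cells are clearest on days 6–7 and can disappear by day 9, although round cells accumulate until day 18. Why is unknown. Confirm the window in your line by staining daily on days 5–9, and multiply viable cells per well by the double-positive fraction to decide how many wells to plate. Sort live, single, double-positive cells, call them primitive-like progenitors, and match the human reference by stage and potential.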